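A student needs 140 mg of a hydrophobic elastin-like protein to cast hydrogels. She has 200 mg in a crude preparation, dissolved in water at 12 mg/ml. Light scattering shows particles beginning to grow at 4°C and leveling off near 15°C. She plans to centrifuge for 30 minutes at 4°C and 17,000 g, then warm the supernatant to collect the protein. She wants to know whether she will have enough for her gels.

**Will she reach 140 mg?**

Probably not. Aggregation is only beginning, so most protein stays suspended, but long spins remove roughly a third. Input × (1 − loss) gives about 130 mg.

**What should she change?**

She should try 2 minutes, sedimenting fewer early aggregates and keeping perhaps 160 mg before later losses. These estimates rest on one construct, so she should check both fractions on a gel for recovery and purity.

**Would urea help?**

Shortening the spin comes first. At 4 M, urea can prevent collection by warming, even at 50°C.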